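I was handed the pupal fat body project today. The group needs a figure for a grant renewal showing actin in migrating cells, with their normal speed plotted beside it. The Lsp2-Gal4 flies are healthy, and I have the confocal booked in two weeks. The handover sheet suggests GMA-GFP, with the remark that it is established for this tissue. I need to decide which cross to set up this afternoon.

If I am calling this speed normal, I need a label that preserves it. Being established does not qualify GMA-GFP, which shifts speed with this driver. I could not count on seeing trouble either, because it lacks the dense, static actin that accompanies slowing by Utrophin-GFP. I will cross to LifeAct-GFP, which has no significant effect on speed here. My insertion could behave differently, so I will also track mCherry-labelled nuclei with and without it, and take the ratio of mean speeds minus one as my bias.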